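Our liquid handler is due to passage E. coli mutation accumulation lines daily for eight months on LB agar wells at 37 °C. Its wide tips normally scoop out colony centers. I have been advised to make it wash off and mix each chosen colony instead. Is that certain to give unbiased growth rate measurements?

No. Mixing standardizes sampling by drawing cells in proportion to their abundance, but in simulations even random whole-colony sampling over-represents beneficial mutations.

It is still the right change. In E. coli MG1655 under these conditions, repeated center picks produce slower-growing lines that withstand heat and ethanol better than edge-picked lines, despite the single-cell bottlenecks. Expect mixing to give growth rates between the two.

Program the handler to choose an isolated colony at random at a fixed age, resuspend all of it in PBS, mix, and plate a dilution for single colonies.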